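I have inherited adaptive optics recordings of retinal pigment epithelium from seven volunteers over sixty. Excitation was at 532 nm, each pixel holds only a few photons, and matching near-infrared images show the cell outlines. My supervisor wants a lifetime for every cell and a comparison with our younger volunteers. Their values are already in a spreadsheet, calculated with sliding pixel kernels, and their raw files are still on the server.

I cannot use that spreadsheet as the baseline. I need to pool photons within cells, and I expect that alone to lengthen mean lifetimes, possibly by revealing the sparse slow tail. It would look just like aging, even with reduced χ² near one.

I will therefore reprocess both groups. I will segment the near-infrared images, align the masks using vessels, discard incomplete cells and one-pixel borders, and sum each cell's raw histograms. Cells with at least 300 photons get a maximum-likelihood biexponential fit, giving τm = a₁τ₁ + a₂τ₂ with a₁ + a₂ = 1.

Evidence for the offset is limited and labs disagree, so it needs measuring locally. I will compare both methods on identical recordings, then thin cell histograms to kernel counts. If photon scarcity is responsible, τm should fall. A Bayesian refit will show whether the estimator matters.

Individual fit components repeat poorly even after pooling. To compare cells I will use phasors, the photon-weighted averages of cos(ωt) and sin(ωt), where ω is 2π times the repetition rate. The age comparison gets one value per volunteer.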